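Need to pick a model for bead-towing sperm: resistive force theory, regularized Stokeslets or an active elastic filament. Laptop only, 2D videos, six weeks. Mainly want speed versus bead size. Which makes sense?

Use resistive force theory, which runs in seconds and suits 2D data. Trace several beats, add the head and bead drag (6πμa for radius a), and solve force and torque balance. Start with a normal to tangential drag ratio near 1.8, calibrate on unloaded cells, then sweep bead radius. Check against videos at three or more sizes, since loading can change the beat enough to matter as much as drag. Multiply predicted distance per beat by each size's measured frequency, and trace loaded waveforms if speeds still disagree.

- Regularized Stokeslets are better when beads are larger than the head, or close to the tail or a wall. A few spot checks are easy on a laptop.
- An active elastic filament is only worthwhile for predicting how load changes the beat, and fitting one could consume all six weeks.

Allow two weeks for tracing, usually the slowest part, and choose cells with planar beats.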